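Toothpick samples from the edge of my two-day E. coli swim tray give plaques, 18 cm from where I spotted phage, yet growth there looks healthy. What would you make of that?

Most likely the phage has hitchhiked with the swimming bacteria. Diffusion would move it only millimetres in two days, but infected cells keep swimming until they lyse, passing phage forward in a relay. By 18 cm, an early clear wedge may have closed, because attractant left uneaten there draws the flanks inward. That leaves a narrow infection riding an otherwise healthy front. Backlight the tray and look for a thin clear trail from the phage spot towards your positive picks.

Resistant or partly resistant cells may also have taken over, with a sensitive minority sustaining the phage. If your phage is temperate, lysogens could be carrying it. The main artefact to exclude is transfer by condensation or sampling.

I'd separate these as follows:

1. Resample with fresh sterile picks at the front, along the route (on any trail), off to the sides and in any uncolonised agar. Include a clean pick on the indicator lawn. Phage confined to colonised agar, especially a narrow strip, supports carriage, phage well ahead of the cells suggests surface liquid, and plaques from the blank mean contaminated materials.

2. Titre equal-sized plugs, since toothpicks give little idea of abundance. Take them with a cut pipette tip, vortex in 1 mL of SM buffer, spin, filter and spot tenfold dilutions. Recovering more phage than you added establishes replication.

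3. Purify about ten edge colonies by restreaking twice, then spot phage dilutions on each alongside the parent. Mostly sensitive isolates favour hitchhiking, while resistant ones suggest selection. Phage carried onto the isolation plate can select resistance there too, so wash and dilute the cells first.

4. If isolates are insensitive and the phage could be temperate, spot their culture supernatants on the parent. Continued phage release after purification points to lysogeny.

For the next tray, run a phage-free control, keep it level, avoid lid drips and sample the advancing front every few hours, in line with the phage spot and to either side, before it reaches the wall. If phage keeps pace with a largely sensitive front, you have good evidence that the two are travelling together. Photograph behind the front as well, since lysis often shows there first.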